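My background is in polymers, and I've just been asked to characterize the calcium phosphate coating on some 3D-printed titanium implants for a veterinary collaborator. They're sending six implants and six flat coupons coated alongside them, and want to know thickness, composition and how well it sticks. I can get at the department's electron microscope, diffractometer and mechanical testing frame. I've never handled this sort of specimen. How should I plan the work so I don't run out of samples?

Do the nondestructive work first, learn on the coupons, and cut implants last. I'd assign one coupon to composition and then sectioning, four to adhesion, and one to reserve. Section two implants and keep four intact. First ask whether you may destroy any, whether any are meant for surgery, and how they were coated, since thickness can range from under a micron to over 100. Request uncoated scraps for practice.

Wear gloves, keep everything dry, skip sonication, and photograph each piece. Run diffraction on the coupons, about 20 to 60 degrees two-theta with copper radiation, to identify phases, starting near 4 degrees if the coating was grown from solution. Thin films may need grazing incidence. Follow with microscopy and elemental analysis (EDS) at 15 kV on five to ten areas. Use low vacuum or carbon coating, because gold and platinum interfere with phosphorus, and leave adhesion coupons untouched. Hydroxyapatite has an atomic Ca/P of 1.67, but rough surfaces give only approximate values.

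For thickness, embed in epoxy before cutting so the brittle coating stays put. Section with a slow diamond saw, polish to 1 micron, carbon coat, and take at least 20 measurements from backscatter images. Include recesses and inner struts, where coverage is often poorest. These flat sections also give better EDS. If the coating is anodized, surface Ca/P can read high, so run at least three line scans across a section and average the outermost 2 microns, or less to avoid the inner oxide. Report the surface values too, since wet polishing may remove soluble calcium salts.

For adhesion, follow ASTM F1147, gluing the coupon between studs and pulling at about 2.5 mm/min through self-aligning grips. Check now that the coupons fit your fixtures. Practice on bare titanium to establish the glue's strength, and use film adhesive or viscous epoxy, since runny glue penetrates pores and inflates results. Inspect both fracture faces, because failure in the glue gives only a lower bound. For coatings just a few microns thick, outsourced scratch testing is more informative.

Report adhesion as a coupon result, since a flat surface may hold the coating quite differently from a printed one.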